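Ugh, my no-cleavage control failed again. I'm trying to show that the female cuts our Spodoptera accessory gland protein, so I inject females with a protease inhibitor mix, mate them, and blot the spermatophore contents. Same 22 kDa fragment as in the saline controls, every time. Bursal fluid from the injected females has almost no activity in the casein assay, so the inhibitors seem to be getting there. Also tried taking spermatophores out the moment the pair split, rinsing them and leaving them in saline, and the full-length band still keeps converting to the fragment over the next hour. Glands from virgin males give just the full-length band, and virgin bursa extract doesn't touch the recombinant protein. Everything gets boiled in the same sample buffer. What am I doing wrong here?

Probably nothing. Your results suggest the male supplies the protease, since cleavage continues in rinsed spermatophores and survives inhibition of the female's fluid. A female enzyme that enters early and escapes your inhibitors remains possible.

1. Gently separate pairs five minutes into mating, let each male finish his spermatophore alone, then blot it fresh and after an hour. Spodoptera exigua males can complete one this way, but pilot it in other species. The 22 kDa fragment here points to a male protease, though brief coupling could leave female traces.

2. To exclude those, incubate virgin male accessory gland extract alone and mixed with ejaculatory duct secretions (simplex and duplex), sampling at 0, 15 and 60 minutes. Getting the fragment shows that the male is sufficient. If both tests are negative, try mated bursal fluid on the recombinant protein.

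3. Use virgin glands as your no-cleavage control, and open fresh spermatophores directly into hot sample buffer for an early time point. Also try inhibitors on opened contents, since injected ones may never penetrate the wall.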